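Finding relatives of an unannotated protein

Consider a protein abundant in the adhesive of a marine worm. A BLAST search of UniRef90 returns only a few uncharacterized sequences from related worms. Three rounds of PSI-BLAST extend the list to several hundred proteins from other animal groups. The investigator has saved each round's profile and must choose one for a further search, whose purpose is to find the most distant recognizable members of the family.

The third profile is the appropriate choice. Late profiles can be a liability when predicting each residue's secondary structure, probably because distant relatives differ locally from the query. For that task, combining the first two profiles may work better, although findings vary among laboratories and should be checked on validation data. Here, however, distant relatives are the object of the search, and the breadth gained by iterating helps to detect them. The investigator should proceed with the latest profile, inspecting E-values and alignment coverage as usual to exclude unrelated matches.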